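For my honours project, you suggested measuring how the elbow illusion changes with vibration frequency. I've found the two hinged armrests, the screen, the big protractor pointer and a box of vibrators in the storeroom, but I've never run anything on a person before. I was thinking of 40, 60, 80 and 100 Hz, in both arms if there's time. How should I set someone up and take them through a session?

Start with one arm and all four frequencies, which takes about an hour. Confirm ethics approval with your supervisor and rehearse on a labmate first. Also check the vibrators with an accelerometer while strapped on, aiming for a constant amplitude of about 0.5 to 1 mm, because in simple motors it can change with speed.

1. Take consent, and exclude people with arm injuries, neurological conditions or broken skin at the site. Say that they may or may not feel movement, without naming a direction.
2. Seat them with the elbow aligned with the hinge and the forearm supported at about 45° above horizontal. Hide the arm with the screen and line up the pointer's pivot with the elbow.
3. Strap the vibrator snugly over the biceps tendon, just above the elbow crease, and mark the spot.
4. Try 80 Hz for 15 seconds. Most people feel the elbow straightening. If they don't, get them to relax and shift the vibrator slightly, accepting that a few never respond.
5. Begin each trial with a two-second moderate biceps contraction against resistance, then full relaxation, since muscle history changes the illusion.
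6. Vibrate for 15 seconds, then keep it running while they direct you to set the pointer to the felt angle. Vary the pointer's starting position, and record both real and indicated angles.
7. Run five blocks, each containing the four frequencies and one unvibrated trial in random order, with a minute's rest between trials, or longer if the felt angle hasn't returned to baseline. Stop for pain, lingering numbness or a hot vibrator.
8. Check the skin and debrief them. Afterwards, subtract their unvibrated mean from each frequency's mean.

Expect several degrees of apparent extension, usually greatest around 80 to 100 Hz. Watch for the biceps tightening, because a reflex contraction can weaken the illusion, and repeat those trials after a rest. If you want both arms, book a second visit and counterbalance which goes first. Don't vibrate both at once to save time, because with the forearms parallel, signals from the other biceps can slightly reduce the illusion.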